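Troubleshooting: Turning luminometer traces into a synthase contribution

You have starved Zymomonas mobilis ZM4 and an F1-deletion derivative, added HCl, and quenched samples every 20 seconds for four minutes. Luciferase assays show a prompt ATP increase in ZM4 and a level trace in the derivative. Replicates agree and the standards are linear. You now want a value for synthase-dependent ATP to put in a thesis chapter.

Likely difficulty: The level trace has two possible meanings. The rise may require the synthase, or the starved mutant may barely make ATP by any route, including substrate-level phosphorylation. Subtracting it now could overstate the synthase's share, particularly as a metabolically healthy FO deletion can still respond to acid.

Remedy: Repeat with both deletions, and test every starved batch with glucose.

1. Verify that neither deletion retains a wild-type allele, since Zymomonas is polyploid. Grow all three strains near pH 6 with matched aeration, because the mutants need oxygen and tolerate acid poorly.
2. Starve for about three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, containing 2 mM magnesium sulfate.
3. Transfer to 10 mM phosphate, and titrate the HCl required to lower the pH by 3.5 units. Divide each batch among acid, mock and 5 mM glucose treatments.
4. Record absolute ATP per biomass as well as fold changes, since starting levels can differ. For each strain and pulse, calculate R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.
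5. Make the deciding check, which is the glucose response. If a mutant falls well short of ZM4, do not subtract its acid trace, however good its sequencing or viable counts look.
6. For a mutant that passes, use R(ZM4) − R(mutant) after acid as a provisional estimate of ATP requiring intact synthase. List its remaining rise as unexplained. If both fail, report no share.
7. Cross-check ATP hydrolysis in washed membranes, including ZM4 treated with 100 µM DCCD for 30 minutes. Expect almost none without F1, and roughly half without FO or with DCCD. Surviving hydrolysis indicates active F1 but does not demonstrate synthesis.

If you cannot repeat the work, write that the rise is consistent with synthase activity, with general metabolic impairment not excluded. Evidence for these mutant behaviours is limited, so let your own glucose results choose the blank.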